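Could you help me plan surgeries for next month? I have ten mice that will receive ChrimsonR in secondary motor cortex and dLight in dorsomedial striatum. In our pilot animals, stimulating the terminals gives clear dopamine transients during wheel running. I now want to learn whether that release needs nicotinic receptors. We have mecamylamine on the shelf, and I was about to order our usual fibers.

Order optofluid cannulas so that you can infuse where you stimulate and record. Systemic mecamylamine, even at 10 mg/kg, can spare this optogenetic response while strongly suppressing visually evoked dopamine, so injections risk a false negative.

Record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for about 10 minutes, and record again. Compare 100 × post-infusion peak / baseline peak against saline infusions in the same mice. Expect to lose somewhat over half. Evidence for these settings and their specificity is limited, so pilot them and check that evoked acetylcholine survives.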